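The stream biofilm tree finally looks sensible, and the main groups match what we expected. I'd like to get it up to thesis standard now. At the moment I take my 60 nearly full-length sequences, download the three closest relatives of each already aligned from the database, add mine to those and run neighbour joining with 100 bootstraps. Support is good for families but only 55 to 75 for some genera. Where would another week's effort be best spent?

Spend it on the references and alignment, then run a maximum likelihood tree. Support of 55 to 75 among genera is normal for 16S and may not rise much.

Give two days to references, because the three closest hits are often near-identical uncultured sequences that cannot anchor a name. Remove duplicates, add the type strain of the type species for each relevant and neighbouring genus, and include a few suitable outgroups. Check your own sequences for chimeras if you haven't already.

Next, remove the gaps from the downloaded references and realign them together with yours using MAFFT L-INS-i. Small errors in a database alignment can shift close genera, such as those of freshwater Comamonadaceae, and neither bootstrapping nor a new tree method will expose them. Inspect the result, trim ragged ends and mask only clearly ambiguous columns, since heavy trimming removes the signal that separates genera. Automatic alignment isn't always better, so keep the database version for comparison, adding yours with SINA for SILVA references.

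Then run IQ-TREE on both with ModelFinder, 1,000 ultrafast bootstraps and 1,000 SH-aLRT replicates, which should take hours at most. Treat a branch as supported when it reaches 95 and 80 respectively. Ultrafast values run higher than ordinary bootstraps, so don't mistake that for improvement. For a genus central to your argument, try a separate tree of its family, where more columns align reliably. If the two alignments disagree, favour groups that hold with type strains after realignment, both at full length and trimmed shorter.

Keep the last day for the figure and methods, including accession numbers, marked type strains and software versions. Collapse weak or unstable branches, name those sequences to family, and mention where your neighbour joining tree agrees.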